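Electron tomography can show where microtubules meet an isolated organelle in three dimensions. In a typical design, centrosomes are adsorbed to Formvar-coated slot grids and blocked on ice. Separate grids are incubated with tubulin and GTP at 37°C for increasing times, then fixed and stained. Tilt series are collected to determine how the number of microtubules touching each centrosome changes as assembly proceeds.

Block the grids a second time, at 37°C, before they meet tubulin. Use 10% goat serum with protease inhibitors at 1:100 for 15 minutes, and rinse briefly. A film blocked only in the cold can be adhesive when warm, and prewarming in buffer does not cover it. Tomography cannot correct this, since a microtubule held by the film may really touch a centrosome. Evidence for the treatment is mainly qualitative, so confirm that centrosome-free grids remain nearly bare at the longest incubation while unblocked ones show microtubules. Prolong the warm block if background persists.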